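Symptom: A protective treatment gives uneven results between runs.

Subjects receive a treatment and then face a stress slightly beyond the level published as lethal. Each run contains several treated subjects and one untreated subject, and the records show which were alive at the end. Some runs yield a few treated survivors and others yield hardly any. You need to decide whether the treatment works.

Possible cause: The stress may be survivable without treatment. Published lethality sometimes rests on one subject, and even a harsher repeat can spare about half. How frequently is unknown.

Remedy: Do not score a run as a success because its lone control died. Rerun with equal, randomized, concurrent groups, sized for surviving controls. Allow about 26 per group to distinguish 90% from 50%, and drop extra treatments before shrinking groups, keeping at least six in each. Compare them by Fisher's exact test. Reduce controls only after many recent ones have consistently died in your apparatus.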